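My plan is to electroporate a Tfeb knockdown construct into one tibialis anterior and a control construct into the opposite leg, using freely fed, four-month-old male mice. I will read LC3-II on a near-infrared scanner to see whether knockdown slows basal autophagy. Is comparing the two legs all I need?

You also need separate colchicine and vehicle mice, since their LC3-II difference estimates flux. Pairing legs cannot help if neither accumulates the marker. Two days at 0.4 mg/kg/day usually works in fed animals, though not in every lab, so first confirm a rise in control-electroporated wild-type muscle. Avoid increasing the dose, because 0.6 mg/kg can prove fatal. If the rise appears, stay with fed mice. If it is missing despite sound methods, pilot fasting during treatment in your electroporated animals, with ethical approval and monitoring, and call that flux induced.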